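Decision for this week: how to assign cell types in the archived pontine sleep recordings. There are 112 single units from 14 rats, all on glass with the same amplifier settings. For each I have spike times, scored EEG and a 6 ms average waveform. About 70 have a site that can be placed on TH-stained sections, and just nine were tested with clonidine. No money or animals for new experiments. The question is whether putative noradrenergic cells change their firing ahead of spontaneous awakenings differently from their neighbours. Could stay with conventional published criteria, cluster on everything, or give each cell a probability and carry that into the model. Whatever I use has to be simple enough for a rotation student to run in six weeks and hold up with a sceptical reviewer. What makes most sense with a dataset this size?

Use simple criteria, fixed in advance and anchored to histology. Nine clonidine tests can't calibrate probabilities, and clusters from 112 cells may be unstable and needn't correspond to transmitter type.

Make the 70 localised cells the primary set. Call a cell putative noradrenergic if it lies within the TH-positive group, has a disproportionately late spike trough and fires below about 5 Hz in quiet waking. Absolute widths overlap between types, and requiring a notch loses candidates. With the main peak upward, divide onset-to-trough time by onset-to-zero-crossing time. Candidates lie above about 1.7 with 0.3 to 3 kHz filtering. That cutoff is provisional, so set yours at the gap among all 112 ratios, blind to firing. Leave borderline cells unclassified, and report the clonidine results as an independent check.

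The reviewer's strongest objection will be circularity. Don't select on REM silence, since state-related firing is your outcome. Exclude the minute around each awakening from classification, freeze the labels before examining transitions, and repeat the analysis using only location and waveform.

Compare each cell's firing in the last ten seconds before waking with its earlier sleep baseline, testing the interaction of cell type and period in a mixed model with cells nested within rats. Separate NREM from REM awakenings, and have onsets re-marked blind to spikes, since coarse scoring epochs can create apparent anticipation.

Allow two weeks each for labelling, modelling and sensitivity checks, including all 112 cells classified on physiology, a conventional width cutoff for comparable electrodes and filtering, and cutoffs shifted by 20%. If there is no gap, or the result depends on the cutoff, use the ratio as a continuous predictor instead.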